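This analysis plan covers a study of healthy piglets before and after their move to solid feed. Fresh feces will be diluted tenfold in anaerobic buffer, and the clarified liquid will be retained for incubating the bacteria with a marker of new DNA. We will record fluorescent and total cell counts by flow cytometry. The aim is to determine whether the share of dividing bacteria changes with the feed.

Incubations will include reduced BHI, because diluted fecal liquid alone may leave both time points unlabeled and conceal any difference. For mouse samples, 50% broth restores EdU labeling to roughly pure-broth levels, but this is unverified for pigs. We will therefore pilot 0, 25, 50, 75 and 100% broth anaerobically, using 20 µM EdU for three hours at 37°C. The lowest proportion approaching pure broth at both time points will be used throughout. The endpoint, positives per DNA-stained cell minus clicked no-EdU background, will represent replication potential in that medium rather than intestinal replication.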